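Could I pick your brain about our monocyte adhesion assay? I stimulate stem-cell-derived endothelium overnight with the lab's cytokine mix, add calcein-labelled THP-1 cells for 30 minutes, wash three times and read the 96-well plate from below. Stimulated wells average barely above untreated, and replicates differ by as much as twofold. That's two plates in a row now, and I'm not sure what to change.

I'd suspect the washes first. Twofold scatter suggests that you're leaving variable numbers of unbound THP-1 cells or stripping endothelium, and inflamed monolayers lift more easily, which can hide a real increase.

On the next plate, look at the wells before and after washing, and stain spare untreated and stimulated wells for ICAM-1 and VCAM-1. That should separate these causes:

1. If washing leaves bare patches or loose cells, change the technique. Skip vacuum aspiration and use a multichannel slowly against the wall, with warm HBSS containing calcium and magnesium, which integrin binding and the junctions need. Leave about 50 µL behind each time.

2. If holes precede washing in stimulated wells, reduce the cytokine dose. Serum-free EECM-BMEC-like brain endothelium can lose cells with combined TNF-α, IL-1β and IFN-γ at just 50 pg/mL each. If that matches your cells and mix, titrate up from 1 pg/mL, as the limit may differ with your line and plates.

3. If coverage is intact but the adhesion molecules barely rise, activation is weak. Compare your mix with fresh TNF-α at 10 ng/mL, ideally including HUVECs. If only fresh TNF-α works, replace the mix. If only HUVECs respond, try another differentiation or protocol, as some stem-cell-derived endothelium induces little VCAM-1.

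4. If untreated wells are covered in bound cells, the THP-1 cells may be too sticky or numerous. Keep cultures below a million per mL, wash out free calcein and add about 50,000 well-dispersed cells per well, remixing the reservoir often. Your 30 minutes is fine.

5. If you can see a difference that the reader misses, it may be sampling only the centre. Use a multipoint scan in black, clear-bottomed plates and subtract an endothelium-only blank.

Run six replicates, avoid the outer wells and read before washing and after each wash. You can then calculate the percentage bound and find which wash gives the best separation. If the readings stay noisy, count fluorescent cells in four or five fixed fields per well.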